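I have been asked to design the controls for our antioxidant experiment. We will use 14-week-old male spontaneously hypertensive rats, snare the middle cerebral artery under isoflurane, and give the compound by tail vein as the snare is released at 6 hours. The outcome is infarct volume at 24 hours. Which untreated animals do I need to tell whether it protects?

The treated rats will experience two things besides the compound: a long deprivation and its ending. I could treat the ending as irrelevant, since it comes too late to help. But a remedy that has stopped helping can go on to do harm, and a control that never receives it cannot show that harm.

Here the remedy is reflow. If it enlarges the infarct and my compound prevents the enlargement, treated rats would resemble permanently occluded ones, and I would discard a working drug.

That is a real possibility in this model. Release at 2 or 4 hours gives roughly the permanent volume, yet release at 6 hours can give half as much again, perhaps because blood leaks through a damaged barrier. Other laboratories report mixed results, so I need to see whether it happens here.

I will include a permanent group for that check, and a vehicle group released at 6 hours for judging the compound. I will match anesthesia and feeding, watch each artery refill, and collect every brain 24 hours after occlusion begins.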